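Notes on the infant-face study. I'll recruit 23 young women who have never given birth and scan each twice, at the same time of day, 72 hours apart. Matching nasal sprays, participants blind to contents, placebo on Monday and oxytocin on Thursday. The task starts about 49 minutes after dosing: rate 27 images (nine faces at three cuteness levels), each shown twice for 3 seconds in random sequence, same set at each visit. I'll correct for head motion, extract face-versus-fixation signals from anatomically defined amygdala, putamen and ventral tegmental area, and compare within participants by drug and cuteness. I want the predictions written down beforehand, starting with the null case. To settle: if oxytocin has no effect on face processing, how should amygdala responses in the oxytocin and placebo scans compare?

Comparing drug and placebo within a person works when the response would otherwise be the same at both visits, or when order is balanced so that any change cancels. That suits a stable physiological measure. The amygdala's response to faces, however, depends on novelty and declines with repetition, and in your design oxytocin always comes second.

On Monday, each woman sees nine unfamiliar identities six times each, counting the cuteness variants, in an unfamiliar task and scanner setting. On Thursday she sees the same faces for the seventh to twelfth times. Some habituation will recover over 72 hours, but recognition of such heavily repeated faces will persist, and she will probably be less aroused by the procedure. Subtracting fixation does not remove this, because familiarity changes the response to the faces themselves. Blinding, matched timing and motion correction do not remove it either.

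The decline would only need to be modest to matter, since intranasal oxytocin effects are themselves modest and are often expected in the same direction. Its exact size is uncertain, but it could readily equal the effect you are seeking. Menstrual changes over three days are a lesser concern, because they should mostly add noise if visits are unrelated to cycle phase.

Your null prediction should therefore be a lower amygdala response in Thursday's oxytocin scan than in Monday's placebo scan, although it may not reach significance with 23 women. That could look just like oxytocin dampening the amygdala, and no session covariate can separate the two because drug and session coincide completely. Randomise about half the women to oxytocin first, include session in the model, and preferably use two matched face sets balanced across drug and visit. Only with order balanced does the expected drug difference under the null become zero.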